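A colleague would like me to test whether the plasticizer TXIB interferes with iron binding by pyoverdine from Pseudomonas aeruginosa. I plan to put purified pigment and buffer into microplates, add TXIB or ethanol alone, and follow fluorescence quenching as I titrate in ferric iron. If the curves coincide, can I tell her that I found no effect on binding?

TXIB, pyoverdine and microplates together remind me of a problem with growing cultures. For at least one strain of P. aeruginosa, some plasticizers lower pigment output in M9 succinate flasks while appearing inactive in King B plates. A negative production screen therefore deserves another try at its top dose, in M9 succinate shaken in flasks at a tenth of their capacity.

My wells will contain purified pigment, however. Nothing is making pyoverdine during the measurement, and I set its concentration with a pipette. Flask cultures would address production, which she has not asked about.

The usual controls for a binding assay will do. I will hold pH and ethanol constant, allow the signal to settle, and run replicate titrations. TXIB in buffer will show any background, and TXIB with iron-free pigment will show any direct quenching. I will also stay within the range where the compound remains dissolved.

I am going ahead in plates. If the curves agree within replicate scatter, I will report no detectable change in iron binding at those concentrations in that buffer.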